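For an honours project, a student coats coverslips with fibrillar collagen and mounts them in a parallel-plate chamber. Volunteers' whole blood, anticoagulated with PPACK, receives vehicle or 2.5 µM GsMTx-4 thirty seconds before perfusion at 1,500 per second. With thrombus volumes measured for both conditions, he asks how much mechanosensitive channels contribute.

**1. What else does his treatment inhibit?**

It lowers calcium responses through ATP-gated P2X1 by about two fifths. P2X1 helps build thrombi, so the drop from vehicle can exaggerate the mechanosensitive contribution.

**2. Which comparison fixes this?**

He should fully block P2X1 with 1 µM NF449, then compare NF449 alone (N) against NF449 plus GsMTx-4 (NG) within each volunteer's blood.

**3. What should he calculate?**

The P2X1-independent, GsMTx-4-sensitive percentage is 100 × (1 − NG/N). He should also express N − NG as a percentage of vehicle volume, naming both denominators.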